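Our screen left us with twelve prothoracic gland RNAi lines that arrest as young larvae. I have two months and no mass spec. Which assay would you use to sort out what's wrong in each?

I'd use feeding rescue, which sorts lines by where the block lies. Give newly hatched larvae yeast paste with vehicle, ecdysone or 20E (0.5 mg/g), cholesterol or 7-dehydrocholesterol (each 0.5% by weight), matching ethanol throughout. Use three plates of 20 each, include driver-only controls, and score the furthest stage reached. For L1 arrests, compare each sterol's L3 fraction with ecdysone's, since extra substrate can push even a broadly weakened pathway through one molt.

- Near-normal development on cholesterol suggests supply or trafficking.
- Full rescue by 7-dehydrocholesterol but not cholesterol points to the Neverland step.
- Full rescue by hormone alone suggests a later step, regulation or a sick gland. If you can get 5β-ketodiol, a sharp jump there suggests the Black Box, while gradual improvement along the pathway hints that several enzymes are reduced.
- No rescue suggests a dosing problem or expression outside the gland.

Check gland size with UAS-GFP alongside, then spend month two on Halloween gene qPCR in dissected ring glands and independent RNAi lines.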